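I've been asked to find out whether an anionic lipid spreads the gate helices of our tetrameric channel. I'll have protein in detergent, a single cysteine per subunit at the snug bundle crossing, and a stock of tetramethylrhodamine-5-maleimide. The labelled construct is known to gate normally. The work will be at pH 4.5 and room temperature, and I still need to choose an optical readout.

I might have worried about the label jamming the gate, but normal gating answers that.

What gives me pause is putting probes with hardly any leash into a cramped space. Anything that must dock against a partner to give a signal needs some play in its mounting. Open the space a little and docking may become easier, despite the longer reach.

The convenient readout would be the 520 nm band from stacked rhodamines. Yet at this kind of gate it can grow on opening, probably because the dyes can finally line up. That rests on one site, so I can't be certain of the direction. Still, if I equated more dimer with less distance, I could report that an opening lipid closes the channel.

Since stacking mixes mobility with proximity, I'll get spacing from homo-FRET anisotropy. I'll label at 0.08 and 0.5 dye per subunit and measure both with and without lipid, using independently established closed and open states as references. Spreading should reduce transfer and raise anisotropy only in the heavy sample. I'll also need constant mean lifetimes across all of them, or quenching could explain the rise. A520/A554 goes in the notebook as a state marker, calibrated against those references.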